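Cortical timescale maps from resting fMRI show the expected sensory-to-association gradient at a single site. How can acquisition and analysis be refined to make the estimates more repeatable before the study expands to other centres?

The biggest gain usually comes from more data per person, because autocorrelation estimates are noisy in short scans. I would collect 30 to 40 minutes in runs of 10 to 15 minutes, ideally over two days. Choose a protocol every centre can match, such as a TR of 0.8 to 1 s, 2.4 mm voxels, multiband 4 to 6 and TE near 30 ms at 3T. Add field maps, pulse and breathing recordings, and fixation with eye monitoring, since drowsiness amplifies slow fluctuations. Multi-echo is a good alternative if all sites support it and orbitofrontal or temporal cortex matters.

Fix one estimator in advance and report it in seconds. I would use the interpolated lag at which the autocorrelation falls to one half, with lag-one autocorrelation as a check. The latter is often more stable but depends directly on TR. Summing to the first zero crossing helps comparison with earlier work, although the crossing is noisy. Estimate within runs in 200 to 400 surface parcels, then average, keeping run lengths equal because short runs bias timescales downwards.

Regress motion, white matter, CSF and physiological signals together with a gentle high-pass of about 0.008 Hz. Avoid low-pass filtering, which creates autocorrelation, and prewhitening, which removes it. Treat censored frames as missing, using only valid pairs at each lag. Check results with and without global signal regression, and against temporal SNR (tSNR) maps. Thermal noise shortens apparent timescales, but in smoothed data, poor signal near the sinuses can act as slow noise and lengthen them in ventromedial prefrontal cortex. This may not hold everywhere, so plot timescale against tSNR across voxels there. If they are related, regress out tSNR within each site and test whether the remaining map replicates on a second scanner.

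Before expanding, rescan about 20 people and plot reliability against minutes of data. Report parcelwise ICC and within-person error, because the shared gradient can give high map correlations even when individual differences are unreliable. If ICCs stay low, fall back on network averages or each person's gradient slope.

Finally, freeze the pipeline in a container and scan five to ten travelling participants at every centre. Expect the ordering of regions to transfer better than the values in seconds. Balance groups across sites, since ComBat cannot rescue a design in which site and group are confounded.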